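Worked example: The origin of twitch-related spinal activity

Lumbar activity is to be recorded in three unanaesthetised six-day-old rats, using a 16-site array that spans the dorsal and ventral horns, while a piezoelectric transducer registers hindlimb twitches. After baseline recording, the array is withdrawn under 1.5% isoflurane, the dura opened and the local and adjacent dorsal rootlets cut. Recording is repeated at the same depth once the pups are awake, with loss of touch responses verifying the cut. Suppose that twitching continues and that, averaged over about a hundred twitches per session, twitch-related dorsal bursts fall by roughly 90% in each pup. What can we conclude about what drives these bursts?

Let's put two possible arrows into the dorsal horn. One comes from the moving limb through the dorsal roots, and the other comes from inside the cord, as a copy of the motor command. Cutting the rootlets removes the first and should spare the second.

Now suppose we credit sensory feedback and turn out to be wrong. Where could that have happened? The weak step is opening the dura and reinserting the array, because a bruised dorsal horn would lose both its bursts and its touch responses. Our check on the cut would look perfect either way.

How much damage would that take? We would need to almost silence the dorsal horn in all three pups while the motor circuits a fraction of a millimetre away kept producing twitches. Some local injury is plausible, but such severe, selective and repeatable damage is unlikely when we cut rootlets outside the cord. Twitches could partly come from other segments, so we should also look at our ventral sites. Preserved firing there, along with some spontaneous dorsal spikes, would show that the tissue is working and the array is well placed.

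Could lingering isoflurane explain it? It clears quickly, the pups are awake and twitching again, and we are averaging per twitch, so fewer twitches would not in themselves shrink the response. Mild residual depression is a poor explanation for a 90% loss.

We can therefore conclude that twitch-related dorsal bursts are driven mainly by sensory feedback from the movement, arriving through the dorsal roots, while the twitches themselves do not need that input. We would expect the baseline recordings to agree, with ventral firing preceding movement and dorsal firing following it. The remaining 10% could reflect uncut afferents or a small central contribution, and this experiment does not separate those or distinguish touch from proprioception.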